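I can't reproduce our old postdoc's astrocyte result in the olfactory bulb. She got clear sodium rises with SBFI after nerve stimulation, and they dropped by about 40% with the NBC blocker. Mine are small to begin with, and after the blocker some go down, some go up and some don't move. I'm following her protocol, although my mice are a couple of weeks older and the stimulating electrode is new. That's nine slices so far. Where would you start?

I'd start with the stimulation and leave the blocker until the control response is solid. Forty percent of a small SBFI signal is easily lost in noise and drift, which would give exactly your mixture of ups and downs.

- The new electrode is the likeliest culprit, since the same setting can recruit far fewer axons. Record a glomerular field potential, build an input-output curve, and use a near-maximal train. Place the electrode in the nerve layer on bundles entering the imaged glomerulus, and try her old one if it survives.
- Age comes next, because older tissue usually loads less well with AM dyes. If fields are good but signals remain small, compare brightness with her raw images and try pressure-injecting the dye. Then run mice of her age, which also tests for a real developmental change.
- The blocker matters once those are fixed. Use fresh stock, well-gassed bicarbonate ACSF and her wash-in time. Keep recording the field, since these drugs can alter transmission, and remember that SBFI is somewhat pH sensitive. If yours is S0859, it can block GABA-A responses at 50 µM, at least in culture, and so might change the activity driving your signal. Check that its effect holds with gabazine present throughout before attributing it to NBCs.

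A brief puff of 1 mM D-aspartate separates the first two quickly. A large sodium rise means the astrocytes and imaging work, so the input is at fault.

Before retrying the drug, average three to five trials per condition and confirm that vehicle responses hold within about 10 to 15%.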